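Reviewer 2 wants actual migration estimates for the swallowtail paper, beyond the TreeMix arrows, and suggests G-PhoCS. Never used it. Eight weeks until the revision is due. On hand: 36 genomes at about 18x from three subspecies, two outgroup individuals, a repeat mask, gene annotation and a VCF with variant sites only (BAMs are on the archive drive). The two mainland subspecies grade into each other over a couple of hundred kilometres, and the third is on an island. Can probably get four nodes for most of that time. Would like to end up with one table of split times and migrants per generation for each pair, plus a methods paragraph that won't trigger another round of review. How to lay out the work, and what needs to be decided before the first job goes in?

Eight weeks is enough, but restore the BAMs today, because your VCF can't distinguish invariant sites from missing data.

1. In week one, fix the tree, mutation rate, generation time and migration bands. I'd fit all six directions among subspecies. Choose three or four individuals each, away from the intergradation zone because recent hybrids violate the model, plus the outgroups.
2. In week two, call all sites for 2,000 to 5,000 noncoding, repeat-masked 1 kb loci, at least 10 kb apart. Scale priors to observed diversity and divergence, and time a 500-locus pilot.
3. In weeks three to five, run five multithreaded chains across the nodes: three replicates with different seeds, one with different individuals and one with different priors. Aim for 500,000 iterations, agreement and ESS above 200. If too slow, cut loci.
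4. In week six, undo the print scaling and convert each chain's samples separately. Split time in generations is tau/mu, with mu per generation, and migrants per generation are m times the recipient's theta, divided by four. Keep the last fortnight for overruns and writing.

Your mainland pair may exceed roughly one migrant per generation, where magnitude and direction can change between runs, probably because little directional signal remains. If either direction does, show every run and report high gene flow of unresolved direction, backed by FST. Claim more only if replicates agree and matched simulations recover known one-way and symmetric migration.

Tabulate medians and 95% intervals, noting that three subspecies give only two split times. The methods should state sample selection, filters, priors, bands, chain length, burn-in, convergence, calibration and that direction is forwards in time. Describe mainland migration as a long-term average across a cline.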